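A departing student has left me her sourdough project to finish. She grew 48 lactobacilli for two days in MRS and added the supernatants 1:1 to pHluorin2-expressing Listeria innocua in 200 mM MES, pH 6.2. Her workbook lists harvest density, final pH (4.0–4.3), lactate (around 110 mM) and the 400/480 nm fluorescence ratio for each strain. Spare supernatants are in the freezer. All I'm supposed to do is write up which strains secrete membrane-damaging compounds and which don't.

Roughly 110 mM lactate at about pH 4 went straight onto the cells, and I see no mention of adjusting it. That is the sort of sample that can dull pHluorin2 and level both its excitation peaks, even against 200 mM MES. If that happened, her negatives are as doubtful as her positives. Acid and lactate together can also kill Listeria, whereas this much lactate should do little harm in half an hour near pH 6. I can't sort any of this out from ratios, so I need a new plate.

1. I'll bring the spare supernatants to pH 6.2 with NaOH. This matters more than anything else.
2. I'll set up sterile MRS, 10 µg/mL nisin for complete permeabilization, and neutralized supernatants from a known producer and non-producer. Everything gets 30 minutes with an equal volume of buffered cells.
3. I'll read 520 nm emission at her two excitation wavelengths and also at 440 nm.
4. Before looking at any ratio, I'll require F440 to be less than (F400 + F480)/2. Leaky cells at pH 6.2 still show two peaks with a dip between them, so this shouldn't cost me real hits.
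5. Any well without the dip is invalid, including one that looks untouched. I'll test its pH and redo it. If a well is faint or barely passes, I'll compare its whole excitation spectrum with the controls.
6. For the remainder, I'll take R = F400/F480 and work out percent intact as 100 × (R − Rnisin)/(Rmedium − Rnisin), shortlisting strains at 50% or lower.
7. I'll confirm the shortlist from new cultures, with the pH carefully set to 6.2.

The evidence for this collapse is slim, and I shouldn't claim it affected her plates without looking. I'll scan cells in control supernatants with and without NaOH. In the write-up, a negative will mean only that this sensor showed no damage at this dose under these culture conditions.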